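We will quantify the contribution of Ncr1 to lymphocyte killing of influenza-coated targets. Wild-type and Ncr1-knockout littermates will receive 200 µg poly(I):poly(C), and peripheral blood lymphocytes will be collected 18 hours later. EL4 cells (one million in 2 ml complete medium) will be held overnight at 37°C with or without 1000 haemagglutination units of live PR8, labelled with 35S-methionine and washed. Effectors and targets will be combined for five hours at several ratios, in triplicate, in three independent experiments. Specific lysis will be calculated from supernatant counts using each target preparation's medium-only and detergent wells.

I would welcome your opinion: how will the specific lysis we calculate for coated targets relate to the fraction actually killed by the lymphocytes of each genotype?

Let's follow the label. Methionine enters living EL4 cells and is incorporated into protein, and washing removes what remains outside. Cells that died overnight take up little, so they barely enter the measurement. Virus may change uptake per cell, but that cancels because each preparation has its own detergent maximum.

Next come the five hours with effectors, when live PR8 might kill targets by itself. Suppose a fraction s of the releasable label escapes anyway, and lymphocytes kill a fraction k of the remainder. We measure s + k(1 − s), subtract s and divide by 1 − s, recovering k. Our coated, medium-only wells supply the right s, including viral death. We would be in trouble if spontaneous release consumed much of the range, with precision suffering above roughly 30% of maximum. Extensive viral spread is unlikely in serum-containing medium without trypsin, and those wells will reveal excessive leakage directly.

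Finally, label must reach the supernatant. Some stays in debris, and cells hit late may not have leaked fully, so we may read somewhat low. However, five hours allows most rapid NK killing to progress to lysis, and unlabelled methionine in the medium makes reuptake negligible. These losses should be similar for both genotypes.

So our specific lysis should approximate the fraction of otherwise surviving coated targets killed by each genotype's lymphocytes, perhaps slightly underestimating it. We can compare wild type with knockout at matched ratios, using the uncoated targets to show how much of the Ncr1 contribution depends on virus.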